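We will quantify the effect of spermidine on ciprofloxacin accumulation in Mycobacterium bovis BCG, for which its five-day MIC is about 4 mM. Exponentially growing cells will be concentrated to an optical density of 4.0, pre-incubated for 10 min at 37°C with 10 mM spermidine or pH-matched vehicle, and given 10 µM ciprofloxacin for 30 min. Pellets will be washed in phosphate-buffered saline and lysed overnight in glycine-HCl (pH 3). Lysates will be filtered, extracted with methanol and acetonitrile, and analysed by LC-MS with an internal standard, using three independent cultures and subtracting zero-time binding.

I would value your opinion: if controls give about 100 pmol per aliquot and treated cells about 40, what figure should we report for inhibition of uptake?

Your spermidine dose is 2.5 times the MIC, so killing deserves a thought. However, that MIC describes growth inhibition over five days, whereas you expose a dense suspension of slow-growing cells for 40 minutes. Explaining this drop would require more than half of them to lose their drug or escape the pellet, which is unlikely. Merely losing viability would not stop passive ciprofloxacin entry. A colony count at 40 minutes would document the point.

Spermidine is also a base and a polycation, so it could change ciprofloxacin's ionisation or displace it from the cell surface. Your pH-matched vehicle covers the first, and washing plus zero-time subtraction for each arm largely covers the second.

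During processing, the PBS wash can leach some drug and the filter can retain some, but both arms should lose similar fractions. Acidic glycine keeps ciprofloxacin soluble. Most spermidine leaves with the washes, the remainder should elute well ahead of the drug on a reversed-phase column, and the internal standard helps correct ion suppression.

Taking your values as already corrected for zero-time binding, I would report about 60% inhibition, from (100 − 40)/100. Describe it as a reduction in net ciprofloxacin accumulation over 30 minutes with 10 mM spermidine.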